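Read hastily, perfect overlap between a fluorescent reporter and antibody staining proves that the reporter tracks its gene. But if the reporter retains a scrap of the native protein, the antibody can bind the reporter itself. The signals then coincide even in the wrong cells.

Negatives can coincide just as emptily. Two antibodies against different parts of a long repeat protein can both miss it in mouse tissue, possibly because its shape conceals it, although it is detectable in denatured extracts. Each pair of observations has a single point of failure.

**Exercise**

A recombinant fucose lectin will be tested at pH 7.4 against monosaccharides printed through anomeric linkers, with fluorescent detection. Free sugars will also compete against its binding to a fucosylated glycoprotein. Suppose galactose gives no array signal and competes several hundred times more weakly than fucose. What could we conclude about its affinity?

**Solution**

One assay is being used to corroborate another, which works only against errors that they don't share. Just as both stains need exposed target, both assays need a particular kind of site: one that accepts a linker or holds the glycoprotein. A separate pocket enclosing the anomeric hydroxyl does neither, so affinity could be greatly underestimated. Unlike the hidden tissue protein, it cannot be revealed by denaturing, because binding needs folded lectin.

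Report only that the immobilised galactoside did not bind and free galactose competed poorly. It might still bind as tightly as fucose. To find out, titrate each free sugar into 50 µM lectin by calorimetry, using twenty 2 µL injections at 20–50 mM in matched buffer. Subtract sugar-into-buffer heats, and confirm a flat result at a second temperature before reporting negligible affinity.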